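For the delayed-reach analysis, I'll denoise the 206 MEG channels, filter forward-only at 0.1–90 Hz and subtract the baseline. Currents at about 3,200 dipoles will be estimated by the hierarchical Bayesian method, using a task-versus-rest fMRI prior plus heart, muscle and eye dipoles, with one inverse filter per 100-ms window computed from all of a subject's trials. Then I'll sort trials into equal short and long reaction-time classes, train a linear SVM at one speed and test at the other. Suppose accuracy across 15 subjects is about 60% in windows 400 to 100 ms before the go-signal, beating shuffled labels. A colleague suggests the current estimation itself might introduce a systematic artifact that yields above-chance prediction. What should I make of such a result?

I start by asking how the current estimation could know which trials are fast. The fMRI prior contrasts task with rest, and each window's inverse filter is computed from all trials without reaction-time labels. The same linear mapping is then applied to both classes. It can blur or misplace sources, but any such bias is shared by short and long trials. Test trials do contribute to the filter, yet their labels do not, and the shuffled analyses use exactly the same currents. To gain ten points from nothing, I would need something like separate filters for the two classes, which this procedure does not have.

Next I wonder whether activity after the go-signal could leak backwards, since it would certainly reflect reaction time. Forward-only filtering cannot move it earlier, and the windows stop 100 ms before the signal, each with its own inverse filter. That route looks closed too.

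The estimation could still pass along a real difference already in the sensors, such as eye or muscle activity that varies with readiness. Denoising and the explicit heart, muscle and eye dipoles reduce this, and any residue would have to track reaction time consistently at both speeds. I cannot make that strictly impossible, but I see no particular reason to expect it to dominate, and it would not be prediction created by the inverse method.

I would take the result as modest but real evidence that activity 400 to 100 ms before the go-signal predicts whether the reaction time will be short or long, in a way that generalises across speeds. I would tell my colleague that a common filter computed without labels cannot manufacture that relationship, while keeping my claims about exact location within MEG's spatial resolution.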